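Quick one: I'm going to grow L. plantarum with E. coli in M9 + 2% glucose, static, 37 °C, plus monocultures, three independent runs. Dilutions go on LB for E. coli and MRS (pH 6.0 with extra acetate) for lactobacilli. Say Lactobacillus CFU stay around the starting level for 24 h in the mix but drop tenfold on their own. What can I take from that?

MRS favours lactobacilli because they tolerate acetate and mild acidity much better than E. coli does. Standard MRS already contains about 5 g/L sodium acetate, and pH 6.0 is comfortable for L. plantarum, which keeps growing down to around pH 4. M9 with glucose, on the other hand, lacks the amino acids and vitamins it needs, so on its own it can't multiply, and a decline over a day at 37 °C is unsurprising.

Could the extra acetate stop some cells from forming colonies and create your difference? It would have to suppress about nine in ten living cells from the monoculture while sparing those from the mix. Starved cells can be somewhat more sensitive to selective plates, but these conditions are mild for this species. Both cultures and their starting samples also go on the same medium, so any general shortfall in recovery cancels out. It isn't a realistic explanation for a tenfold gap.

So if the pattern holds across your three runs, you can conclude that E. coli helps L. plantarum survive in this medium, leaving about ten times as many culturable cells at 24 h. Describe it as improved survival, since flat counts show no net growth. They could reflect either cells persisting or slow division balancing death.

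The counts don't tell you how the help is delivered. E. coli may release amino acids or vitamins, or it may use up oxygen and remove peroxide, both plausible in a static culture. To see whether the relationship runs both ways, compare the LB counts for E. coli in the mix with those for its monoculture. Similar counts would suggest a one-sided benefit, higher counts a mutual one, and lower counts that the lactobacilli gain at some cost to E. coli.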